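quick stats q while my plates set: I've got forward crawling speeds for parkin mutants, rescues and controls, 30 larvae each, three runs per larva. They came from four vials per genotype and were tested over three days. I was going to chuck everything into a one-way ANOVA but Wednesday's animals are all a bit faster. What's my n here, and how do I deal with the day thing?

For comparing genotypes, your n is closer to four vials than 30 larvae, because larvae sharing a vial also share food, crowding and parents. The three runs are repeat measurements, so average them per larva and report "30 larvae from four vials per genotype".

Handle day as a blocking factor and keep Wednesday's data. A shift in everyone's speed is common, often from room temperature, and is harmless if all genotypes were tested each day. In R, load lmerTest and fit lmer(speed ~ genotype + day + (1 | vial)) to the larval means, with day as a factor and 12 unique vial IDs. Day goes in as fixed because three levels are too few to estimate a variance well. Then use emmeans for Tukey-adjusted comparisons with confidence intervals. The evidence for rescue is rescue beating mutant, since a nonsignificant difference from control doesn't show that they're equal.

Before fitting, tabulate genotype by day. Uneven numbers are fine, but if one genotype was tested only on Wednesday with no others alongside it, no model can separate the two effects and you'll need another session with all three. Also plot the genotypes by day to see whether the gaps stay similar. If Wednesday scales everyone up by a percentage, or spread grows with speed, use log speed.

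A singular fit warning usually just means the vial variance was estimated at zero, and you can leave the term in. For a simpler alternative, provided genotypes were evenly spread over days, run your ANOVA on the 12 vial means, adding day if each vial was tested on a single day.

For the figure, show larvae as faint dots with vial means on top. If today's plates are for more crawling, interleave the genotypes, note the temperature and favour new vials over more larvae per vial.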